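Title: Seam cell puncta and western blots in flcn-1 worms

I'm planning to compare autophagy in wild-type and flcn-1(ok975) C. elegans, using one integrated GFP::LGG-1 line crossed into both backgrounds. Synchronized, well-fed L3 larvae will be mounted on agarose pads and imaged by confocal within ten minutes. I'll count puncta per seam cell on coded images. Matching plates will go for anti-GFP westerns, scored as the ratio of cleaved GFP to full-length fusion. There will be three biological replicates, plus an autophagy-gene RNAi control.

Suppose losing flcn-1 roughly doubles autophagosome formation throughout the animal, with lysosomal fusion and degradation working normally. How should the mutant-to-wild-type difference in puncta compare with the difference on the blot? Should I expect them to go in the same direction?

Let's start with what each readout sees. A punctum is GFP::LGG-1 concentrated on a forming or completed autophagosome, and the count is roughly formation rate multiplied by visible lifetime. If we double formation and leave clearance alone, we get about twice as many. The blot sees a later step, when lysosomes digest the fusion and leave the relatively resistant GFP behind. More delivery gives us more free GFP relative to full-length protein.

Now suppose autophagy were unchanged. Could higher reporter expression in the mutant give us the same picture? It could lift faint puncta above threshold or encourage aggregates. But we have the same integrated array in both backgrounds, so copy number is matched, and a regulatory difference would need to be substantial to double the count. It would also tend to raise both bands, leaving their ratio much less affected. We can check total GFP against a loading control on the same blot, and the autophagy-gene RNAi helps distinguish real structures from aggregates. I wouldn't expect expression to drive this result.

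Could something hide the increase? Acid quenches GFP in lysosomes, but the antibody detects it regardless of fluorescence, and degradation is normal in both strains. The blot also averages the whole worm while we count only seam cells, but that would produce disagreement mainly if the effect were tissue-specific, and here it occurs throughout the animal.

So yes, we should expect both to go up in the mutant. Puncta per seam cell should roughly double, and the cleaved-to-full-length ratio should rise by a broadly similar amount. The fold changes needn't match exactly, because the ratio also depends on free GFP turnover, depletion of the full-length pool and the blot's linear range. Together, the two increases support greater autophagic flux, whereas blocked delivery to lysosomes would give more puncta without more cleavage.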